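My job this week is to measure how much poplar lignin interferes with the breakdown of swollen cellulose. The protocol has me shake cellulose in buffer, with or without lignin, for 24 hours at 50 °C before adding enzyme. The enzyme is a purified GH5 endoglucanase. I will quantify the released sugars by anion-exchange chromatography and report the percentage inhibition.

Does that first day in the shaker matter? It would worry me if I were running an LPMO fed only by lignin. There, warming lignin with cellulose beforehand can cut the oxidized sugar yield, and I would put fresh lignin, substrate and enzyme in together. Even that effect rests on slim evidence, with mixed outcomes elsewhere, so anyone running that assay should check held tubes against fresh ones.

My enzyme, though, is a hydrolase. It cleaves cellulose with water and needs no electron donor, so there is no electron supply to weaken. I will follow the protocol as written.

I will prepare triplicates with and without lignin, hold them equally, and give them identical enzyme doses and digestion times, keeping conversion low. Each mixture gets its own no-enzyme blank. After subtracting those, I will calculate percentage inhibition as 100 × (1 − sugar with lignin / sugar without lignin). Any loss from enzyme sticking to lignin is part of what I was asked to measure.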